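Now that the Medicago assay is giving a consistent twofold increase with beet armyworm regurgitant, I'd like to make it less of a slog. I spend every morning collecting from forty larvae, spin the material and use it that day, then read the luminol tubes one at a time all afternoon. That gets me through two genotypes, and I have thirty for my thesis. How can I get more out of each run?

The biggest gains will come from freezing one pooled batch of regurgitant and moving to a 96-well plate luminometer, even a borrowed one.

1. Collect in bulk over a few days from similar-aged larvae fed on Medicago, keeping the material on ice and freezing each day's yield. Pool, spin and store single-use aliquots at −80 °C. This also removes daily batch variation.

2. Compare frozen with fresh on your best genotype before committing. Try twofold, fivefold and tenfold further dilutions too, as you may be using more than you need.

3. Rest 3 to 4 mm leaf discs overnight in water in white plates. Replace the water with 100 µl of your luminol mix plus regurgitant using a multichannel pipette, then read every two minutes for 40 to 60 minutes.

4. Give each genotype eight treated and eight control wells, paired from at least four plants. That fits five genotypes plus a common reference, so all thirty take six plates, or about two afternoons.

5. Repeat with three independent sowings, reshuffling genotypes among plates, because differences within a twofold response will be modest.

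If single discs are too dim, try L-012 in place of luminol. Some caterpillar regurgitant also quenches luminol, so check yours by reading 2 µM H2O2 with and without it. If the light drops, dialyse some (3.5 kDa cut-off) and test the retained fraction on discs at about 1:100 before switching, since small elicitors are lost too. If you can't get a plate reader, stagger the tube starts and read each briefly at a few fixed times around the peak, after checking that its timing is similar across several genotypes.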